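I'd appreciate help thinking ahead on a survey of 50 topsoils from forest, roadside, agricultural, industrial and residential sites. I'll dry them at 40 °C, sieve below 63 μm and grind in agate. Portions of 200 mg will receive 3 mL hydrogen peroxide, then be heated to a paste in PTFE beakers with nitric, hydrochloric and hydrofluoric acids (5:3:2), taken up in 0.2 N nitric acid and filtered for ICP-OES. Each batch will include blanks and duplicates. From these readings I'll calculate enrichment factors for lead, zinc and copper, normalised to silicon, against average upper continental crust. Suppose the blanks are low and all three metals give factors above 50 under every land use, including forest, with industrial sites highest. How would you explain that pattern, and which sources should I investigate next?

An enrichment factor divides the sample's metal-to-silicon ratio by the crustal ratio, so losing silicon has the same effect as gaining metal. Drying at 40 °C loses neither, and agate adds negligible silica relative to that in soil. Sieving below 63 μm removes quartz sand and concentrates metal-bearing particles, which could raise the factors roughly a few-fold, but hardly fiftyfold.

Peroxide oxidises organic matter, nitric and hydrochloric acids dissolve the metals, and PTFE contributes little. Incomplete dissolution, retention on the filter or instrument bias might shift lead, zinc and copper by roughly tens of percent. That is far too little, and metal losses would lower the factors.

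Hydrofluoric acid, however, does more than open the silicates. It converts their silicon to fluorosilicic acid and volatile silicon tetrafluoride, and heating to a paste drives most of it off while the three metals remain. Any undissolved silica is then filtered out. If 1% of the silicon reaches the instrument, an uncontaminated soil gives a factor near 100. Blanks cannot reveal this loss, and duplicates may reproduce it.

The universally high factors are therefore most likely an artefact of silicon loss and do not justify a search for sources yet. Even the industrial ranking needs checking against metal concentrations in mg/kg, because residual silicon may vary between beakers. Recalculate against aluminium, titanium or iron, confirming recovery with a certified soil since aluminium can remain in insoluble fluorides. Alternatively, measure silicon by XRF or fusion. Compare with the same size fraction of local subsoil, and investigate industry or traffic only where enrichment persists.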